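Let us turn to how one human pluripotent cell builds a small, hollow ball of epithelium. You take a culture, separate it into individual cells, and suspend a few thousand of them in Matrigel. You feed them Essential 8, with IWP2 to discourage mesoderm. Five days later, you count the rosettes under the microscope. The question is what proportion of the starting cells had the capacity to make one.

Give those cells albumin as well as ROCK inhibitor from the moment you resuspend them. The amounts to write down are one percent serum albumin, weight per volume, and ten micromolar Y-27632.

You may think the inhibitor should suffice, since it does on a flat plate. But alone in a gel, in a medium with no albumin, many cells die anyway. When you then divide rosettes by cells seeded, you blame the line for a shortcoming of the medium. Supply both, and survival rises to around what you get from ten percent CloneR, the commercial alternative. Perhaps albumin carries lipids, or perhaps it limits oxidative damage. That has not been tested in this setting.

Ordinarily you can take the albumin away after the first day. The IWP2 stays, and so does the Y-27632 until you know your cells can manage without it.

I should warn you that the evidence is slim and laboratories differ. So try your own line four ways, in triplicate: inhibitor, albumin, both, and CloneR. Let those counts decide.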